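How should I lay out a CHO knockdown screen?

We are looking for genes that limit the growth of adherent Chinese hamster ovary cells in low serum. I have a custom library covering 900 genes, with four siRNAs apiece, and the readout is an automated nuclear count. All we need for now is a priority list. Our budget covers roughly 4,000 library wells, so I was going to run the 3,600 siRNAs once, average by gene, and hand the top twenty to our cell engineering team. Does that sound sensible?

That top twenty could include many genes promoted by off-target effects, and you would have no replicate to expose a bad plate and few wells to investigate either problem. Different siRNAs against one gene often agree poorly, and averaging four only partly cancels their biases. Putting the same four together can give an equally reproducible ranking in 900 wells per run. Here is how I would proceed.

1. Combine each gene's siRNAs in equal shares. Hold the total at your normal single-siRNA dose, so a 20 nM transfection contains 5 nM of each.
2. Perform the screen twice, independently, for 1,800 wells. The repeat lets you spot technical failures. When the runs match well, more of them buy little.
3. Take y = log2(count + 1). Across each plate's library wells, find the median of y and its median absolute deviation, then compute z = (y − median)/(1.4826 × median absolute deviation). This only works if most of those genes barely affect growth.
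4. Order the genes by their mean z over both runs. You are after the high end.
5. Buy different sequences for the leaders and test them one per well before handing anything over. A misleading pool can mislead you twice, so this is where extra wells are most useful.

Be aware that labs disagree about pools, and the narrow evidence for them comes from human cells and measures consistency between libraries, which is no guarantee of accuracy. Check your hamster cells using part of the remaining 2,200 wells. Run some genes as both pools and singles, with the same number of repeats. Average independent siRNAs from another manufacturer as a reference, and correlate each format with it. Both correlations will probably be low. Resample genes with replacement to put an interval on their difference, and stay with pools unless it clearly favors singles.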